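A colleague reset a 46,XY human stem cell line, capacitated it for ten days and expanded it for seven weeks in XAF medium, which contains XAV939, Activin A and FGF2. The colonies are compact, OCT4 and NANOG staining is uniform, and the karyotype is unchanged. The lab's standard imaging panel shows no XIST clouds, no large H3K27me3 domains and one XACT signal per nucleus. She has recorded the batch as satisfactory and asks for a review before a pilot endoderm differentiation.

The line is 46,XY, so it has no inactive X to lose. In a reset and capacitated female line, missing XIST clouds and H3K27me3 domains after weeks in XAF would point to erosion of X inactivation, and E8 would be the better expansion medium. In male cells, both absences are normal, and one XACT signal fits the single active X. Nothing here calls for changing the medium or thawing an earlier vial. Her assessment stands, and she should start the endoderm pilot as planned.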